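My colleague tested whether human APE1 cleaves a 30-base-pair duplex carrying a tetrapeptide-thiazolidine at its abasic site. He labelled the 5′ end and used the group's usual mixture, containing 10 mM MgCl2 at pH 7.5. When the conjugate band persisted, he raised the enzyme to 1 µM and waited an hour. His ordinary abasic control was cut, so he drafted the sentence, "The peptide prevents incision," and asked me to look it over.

Lower the magnesium to 0.1 mM and repeat the experiment at pH 6.8. Under these nucleotide incision conditions, APE1 can cut a peptide-thiazolidine that it scarcely attacks in the usual mixture. Changing pH alone will not rescue the assay, and EDTA from stocks must be counted because it can remove so little magnesium entirely.

His control proved only that the enzyme works on ordinary abasic sites, and the higher dose could not compensate for the buffer. In low magnesium, he should expect saturation around 20 nM and a half-life on the order of twenty minutes at 30°C. Once his titration levels off, he should incubate longer.

He should use freshly annealed DNA and plot ln(fraction of adduct remaining) against time, taking the slope as −k and fitting distinct phases separately. Loss must exceed that seen without enzyme or with 10 mM EDTA replacing magnesium. A 3′-labelled repeat should then reveal a fragment slower than the abasic product, showing that the cut DNA retains its peptide.

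These expectations rest on one short adduct in one sequence, so his own time course must decide. His revised sentence should name the buffer.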